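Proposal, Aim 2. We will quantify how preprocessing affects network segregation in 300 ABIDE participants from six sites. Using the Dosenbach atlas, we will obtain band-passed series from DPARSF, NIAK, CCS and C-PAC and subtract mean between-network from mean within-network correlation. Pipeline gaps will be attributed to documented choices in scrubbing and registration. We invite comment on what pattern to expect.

Review. The aim treats inherited files as though their stated history had been verified. Wherever one group's data have missed a nominally universal step, the consequences are folded into the group difference, and the recorded methods receive too much of the credit.

I expect three pipelines to agree reasonably well and NIAK to show far less segregation. But the proposed attribution would be unsafe, because NIAK's "filtered" series in this release are identical to its unfiltered ones. The other three have had their band-pass. Why this happened is unknown, and it doesn't show that the software always skips filtering. Since filtering sharpens networks a little, the design will slightly exaggerate NIAK's deficit. Most of that deficit should persist after matching.

I recommend making verification the first task. Obtain both variants of every pipeline and tabulate their maximum absolute difference for each participant. Where this is zero, the option did nothing, and spectra will tell whether both copies are filtered or neither is. Compute these with each site's repetition time, and judge by attenuation above 0.1 Hz.

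Next, repeat the comparison with unfiltered series throughout, keeping the atlas fixed. Present within-subject gaps in Fisher z before and after, taking the change as the mismatch's contribution. If NIAK's contrast stays near zero, check region ordering and alignment. Scrubbing and registration should be described as untested explanations for the rest until each has been varied separately.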